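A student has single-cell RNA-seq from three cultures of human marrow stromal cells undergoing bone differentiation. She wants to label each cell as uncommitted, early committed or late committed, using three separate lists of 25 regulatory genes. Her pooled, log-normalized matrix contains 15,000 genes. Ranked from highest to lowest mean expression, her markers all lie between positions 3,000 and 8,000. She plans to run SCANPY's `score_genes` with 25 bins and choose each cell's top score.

Gene means are tightly packed through the middle of an expression ranking and spread very widely at the top. How well a bin supplies controls therefore depends on where it lies.

**1. Under what conditions does choosing the top binned score mislabel related states?**

Trouble arises when markers fall in the highest bin. Those near its bottom are compared with controls that are too abundant, while those near its top are compared with controls that are too scarce. Every list acquires a different offset, which can outweigh a subtle biological difference and send most cells to one label. Adjusted Neighborhood Scoring addresses this by choosing controls that match each marker's mean.

**2. Do those conditions hold for these cultures?**

They do not. Dividing 15,000 genes into 25 bins gives about 600 genes per bin, so the highest bin ends near position 600. Her most abundant marker is no higher than position 3,000. All her markers sit in narrow bins and already receive controls of similar expression. Although her states are closely related, the source of the offsets is absent, and her plan is sound.

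**3. How should she carry out the labeling?**

She should keep the three cultures together, so that all cells are scored against the same controls. She then runs `score_genes` once per list on the log-normalized values, with all 15,000 genes available as the control pool. Each score is the cell's mean marker expression minus its mean control expression. She assigns whichever state scores highest, then plots the three scores within independently identified clusters as a routine check.

She should also save the continuous scores, because hard labels hide cells that are between stages. In her report, she should describe the scores as relative to the cells included, since a winning score alone cannot prove that a stage is present.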